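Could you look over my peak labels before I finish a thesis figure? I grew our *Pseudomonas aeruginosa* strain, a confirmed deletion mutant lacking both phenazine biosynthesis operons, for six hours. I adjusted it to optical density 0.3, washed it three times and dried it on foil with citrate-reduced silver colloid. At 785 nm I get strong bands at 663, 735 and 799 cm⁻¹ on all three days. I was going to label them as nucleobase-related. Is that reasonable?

The deletion of both phenazine operons is what matters here, because your strain cannot make pyocyanin. In producing strains, drying with silver appears to release pigment held in the cells, and it can dominate a late exponential spectrum however well you wash. Your cells have none to release, so go ahead with the ordinary assignment.

Measure guanine, adenine and uracil standards on the same colloid batch, dried in the same way. Average several positions around each ring, subtract baselines consistently and overlay the standards on your spectra. Check the weaker bands as well as the three main peaks. Run the routine blanks of colloid, sterile medium and filtered final wash, since medium can give similar bands.

If the patterns agree and the blanks are clean, label 663 cm⁻¹ as guanine-related, 735 cm⁻¹ as adenine-related and 799 cm⁻¹ as uracil-related. Keep the word "related", because similar compounds overlap. State the harvest time and density in the legend. You do not need a pigment time course for this figure.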